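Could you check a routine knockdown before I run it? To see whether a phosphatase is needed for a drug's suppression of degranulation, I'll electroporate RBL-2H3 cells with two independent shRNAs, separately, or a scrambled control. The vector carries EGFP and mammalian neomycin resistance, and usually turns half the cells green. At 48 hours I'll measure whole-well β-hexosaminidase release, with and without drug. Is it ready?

Most people would ask about off-target effects, but your two independent hairpins provide a check on those.

I'd look instead at the gap between the cells you alter and the cells you assay. Remove a function from only part of a population, and the rest go on supplying it. Zebrafish researchers face similar patchiness when a single heat shock, meant to unlock DNA barcode editing, leaves most barcodes untouched, probably because few cells switch.

Your nongreen cells will keep their phosphatase and their drug response. Even perfect knockdown in the others would leave about half the suppression, and you might wrongly call the phosphatase dispensable.

Add a short selection, which fits your existing schedule. In RBL-2H3, 0.6 mg/ml G418 between 24 and 48 hours can increase plasmid carriers to nearly 90%, with no need for a stable line. Prepare twice the cells, select the scrambled control too, and wash before plating equal viable numbers. Confirm enrichment by flow and knockdown by blot, allowing for roughly a tenth of survivors remaining negative.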